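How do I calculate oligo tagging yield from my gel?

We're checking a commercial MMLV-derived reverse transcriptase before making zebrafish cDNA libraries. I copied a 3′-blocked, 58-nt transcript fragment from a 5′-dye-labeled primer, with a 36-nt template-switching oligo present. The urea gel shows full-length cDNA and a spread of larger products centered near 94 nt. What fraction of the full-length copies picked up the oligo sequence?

Best answer: The gel alone gives an upper limit. Larger products, even around 94 nt, might come from jumps to another blocked transcript's end or interior, or from free primer initiating at template ends. That evidence comes from one group II intron enzyme, so test yours.

Sequence slices covering all larger products, without relying on the oligo for amplification. Estimate yield as Σ(I × a) / [U + Σ(I × c)]. U is full-length, unswitched signal and I is slice intensity. Among all of a slice's reads, c is the fraction starting with a properly primed, complete transcript copy, and a is the fraction where that copy continues into the oligo.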